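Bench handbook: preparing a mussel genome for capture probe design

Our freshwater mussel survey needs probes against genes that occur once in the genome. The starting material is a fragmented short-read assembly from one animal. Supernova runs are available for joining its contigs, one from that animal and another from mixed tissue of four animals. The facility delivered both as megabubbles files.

1. Re-export the single animal as pseudohap2 and take one file. Megabubbles guides can pass both alleles into clean contigs, making many or most complete BUSCOs look duplicated and disqualifying good probe targets.
2. Inspect that file for duplicated BUSCOs, half-depth regions, and length above the animal's k-mer estimate, since extra allelic copies can survive export.
3. Where these indicate leftover alleles, run Purge Haplotigs and inspect again.
4. Scaffold, then repeat BUSCO before choosing targets, to confirm that joining added no copies.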